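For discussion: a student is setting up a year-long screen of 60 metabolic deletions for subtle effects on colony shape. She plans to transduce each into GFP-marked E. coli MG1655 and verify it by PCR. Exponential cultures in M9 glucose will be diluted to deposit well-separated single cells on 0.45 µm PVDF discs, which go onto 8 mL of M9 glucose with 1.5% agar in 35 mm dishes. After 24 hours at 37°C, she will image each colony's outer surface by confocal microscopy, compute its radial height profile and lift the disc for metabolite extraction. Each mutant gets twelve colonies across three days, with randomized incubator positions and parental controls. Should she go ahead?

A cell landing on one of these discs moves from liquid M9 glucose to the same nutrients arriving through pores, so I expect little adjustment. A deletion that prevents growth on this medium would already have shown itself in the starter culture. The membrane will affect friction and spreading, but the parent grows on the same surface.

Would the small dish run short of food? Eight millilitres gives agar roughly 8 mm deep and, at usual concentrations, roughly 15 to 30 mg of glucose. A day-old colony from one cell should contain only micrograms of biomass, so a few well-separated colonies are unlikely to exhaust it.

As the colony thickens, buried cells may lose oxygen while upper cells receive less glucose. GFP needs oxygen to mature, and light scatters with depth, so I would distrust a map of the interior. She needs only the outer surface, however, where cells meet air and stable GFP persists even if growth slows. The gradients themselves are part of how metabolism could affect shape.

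So the surface can be measured, but will genetically identical colonies be alike enough to reveal a subtle change? A radial profile is meaningful only for a round colony, and any wandering by the first few cells could distort the outline. MG1655 is motile. I would ordinarily trust 1.5% agar to hold it still, although here the cells touch only the disc, so that trust is untested.

Reasoning takes me no further. It has been found experimentally that hard agar does not immobilize E. coli on a PVDF filter laid over it. Flagellated cells give lopsided colonies that vary from one to the next by 24 hours, whereas cells lacking the flagellin gene fliC give consistently symmetric ones. How much the variance falls has not been quantified, and other membranes or media may behave differently. Still, twelve replicates and randomized positions would not make an irregular colony suitable for radial averaging, and small phenotypes could be lost.

Her question concerns metabolism, so she can do without flagella. I would have her delete fliC in the GFP-marked parent first and check, beside the motile strain, that its 24-hour profiles agree across directions and replicates. That strain should then receive all 60 deletions and serve as the parental control.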